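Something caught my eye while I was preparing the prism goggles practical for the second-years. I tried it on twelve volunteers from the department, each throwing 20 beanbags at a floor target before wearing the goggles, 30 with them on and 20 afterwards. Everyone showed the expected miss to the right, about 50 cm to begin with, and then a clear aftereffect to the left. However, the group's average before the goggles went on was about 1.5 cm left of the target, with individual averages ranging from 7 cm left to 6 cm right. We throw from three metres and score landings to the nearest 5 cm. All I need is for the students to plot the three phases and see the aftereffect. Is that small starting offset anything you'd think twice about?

No, that offset is nothing to worry about. With individual averages running from 7 cm left to 6 cm right, the standard error for twelve people is roughly 1 cm, so a group mean 1.5 cm from the target is ordinary sampling variation. It is also only 3% of your initial prism effect, and will barely show on the plot.

Run the practical as it is. Have the students plot signed error against throw number, with a horizontal line at zero and vertical lines where the goggles go on and come off. Plotting each throw matters because the aftereffect fades quickly, and averaging all 20 final throws would make it look much smaller.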